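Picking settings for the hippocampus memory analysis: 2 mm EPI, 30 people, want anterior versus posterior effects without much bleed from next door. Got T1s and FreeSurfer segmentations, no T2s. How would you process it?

I'd extract unsmoothed estimates from each person's native-space hippocampus, since averaging within a region reduces noise without importing neighboring signal. Your T1s are enough for this.

Run fMRIPrep with T1w output and distortion correction (fieldmap-free if necessary), then fit the GLM with motion and CSF regressors. Split the FreeSurfer hippocampus at the uncal apex, or use segmentHA_T1.sh and compare head with body plus tail. Keep EPI voxels at least 70 to 80 percent inside the mask, checking the amygdala border by eye. Average betas per segment and hemisphere, and test the region by condition interaction directly.

Compare temporal SNR between segments, because anterior dropout can mimic a difference. If you also want voxelwise maps, smooth 3 to 4 mm within the mask using AFNI's 3dBlurInMask.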